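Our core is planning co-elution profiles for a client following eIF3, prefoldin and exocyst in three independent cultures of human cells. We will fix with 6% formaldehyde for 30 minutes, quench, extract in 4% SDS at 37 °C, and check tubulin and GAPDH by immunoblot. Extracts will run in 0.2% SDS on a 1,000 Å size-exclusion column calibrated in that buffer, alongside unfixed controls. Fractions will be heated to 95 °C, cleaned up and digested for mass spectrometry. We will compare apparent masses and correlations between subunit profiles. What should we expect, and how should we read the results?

In unfixed extracts, SDS should separate all three complexes into subunits. Fixation should move a share of each subunit into earlier, overlapping peaks, with trailing signal from partly linked assemblies. Prefoldin is the likeliest to resolve cleanly. Calibration in running buffer helps, but crosslinked particles unfold and bind SDS differently from single chains, so apparent masses will not give stoichiometry.

Premature reversal of crosslinks is unlikely to matter much at 37 °C, and heating the fractions should release enough unmodified peptides for quantification. My larger concern is material that never reaches them. At 6% formaldehyde, eIF3 could become tied into ribosomes and polysomes, and exocyst into the cell cortex, forming networks that SDS cannot dissolve. These would be removed during clarification or caught on a filter, leaving convincing profiles from a free or lightly fixed minority. I cannot predict the size of that loss. Tubulin and GAPDH have large soluble pools and could look fine regardless, and all three cultures would share the bias.

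Large networks that do stay soluble may collect in the void volume, where unrelated proteins correlate simply because the column cannot separate them. Agreement between subunits is therefore persuasive only within the resolving range, and when it exceeds their agreement with unrelated proteins nearby.

Before committing mass spectrometry time, take one fixed and one unfixed sample, heat equal cell equivalents of whole lysate, pellet and column-ready extract to reverse the crosslinks, and blot for one subunit of each complex. Proceed unchanged if recovery is comparable. If fixation depletes the targets from the extract, lower the formaldehyde until they are recovered while still shifting in size. You can then read reproducible, fixation-dependent co-elution outside the void as support for association in cells, and a missing or unshifted subunit as inconclusive.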